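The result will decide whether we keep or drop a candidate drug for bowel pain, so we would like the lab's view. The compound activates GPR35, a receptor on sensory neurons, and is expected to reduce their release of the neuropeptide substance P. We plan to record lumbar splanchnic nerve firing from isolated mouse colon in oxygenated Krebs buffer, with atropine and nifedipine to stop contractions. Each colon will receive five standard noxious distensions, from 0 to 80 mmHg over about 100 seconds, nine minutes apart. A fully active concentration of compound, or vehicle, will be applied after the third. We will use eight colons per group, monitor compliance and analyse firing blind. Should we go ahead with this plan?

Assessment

Repeated distension of healthy colon measures baseline mechanical sensitivity. Stretch opens mechanosensitive channels in afferent endings and generates spikes directly, so the assay readily detects drugs that block transduction or reduce excitability. This compound is expected to act by reducing substance P release, which will lower firing only if released substance P contributes to the response being recorded.

That contribution is doubtful here. Peripheral substance P mainly amplifies afferent responses during inflammation or chemical activation of nociceptors, and its role as a spinal transmitter is absent from an isolated colon. Distension to 80 mmHg may release some peptide, but noxious pressure does not guarantee that firing depends on it. If, for illustration, the peptide supplied a tenth of the response and the compound halved its release, firing would fall by only 5%, which eight colons per group would probably miss. GPR35 might also reduce excitability directly, but a negative result would still leave the intended mechanism untested.

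Nifedipine raises a related concern because peptide release requires calcium entry. However, it blocks L-type channels and spares N-type channels and calcium-permeable TRP channels, so release should remain possible. Suppressing contractions also helps separate neural effects from muscle effects, as does monitoring compliance. Response rundown is similarly manageable, because the first three distensions allow stabilisation and the vehicle group tracks any further decline.

The plan should be changed before it decides the compound's fate, since there is a substantial risk of discarding a drug that works against hypersensitivity. The main comparison should be compound against vehicle in colons sensitised after the third distension with a stimulus that releases endogenous substance P, such as a TRPA1 agonist, with treatment applied just beforehand. Adding substance P itself would bypass the step under test. A pilot should first confirm that sensitisation occurs in this buffer and is reduced by an NK1 receptor antagonist. Failure to prevent that sensitisation would then be reasonable grounds for dropping the candidate.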